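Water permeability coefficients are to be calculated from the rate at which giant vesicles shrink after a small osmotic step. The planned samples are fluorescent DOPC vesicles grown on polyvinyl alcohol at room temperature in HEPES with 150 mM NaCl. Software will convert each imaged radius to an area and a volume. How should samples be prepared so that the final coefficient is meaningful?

1. Plan for isolated spheres. The calculation assumes that the whole membrane faces the bath, and contact with neighbors changes both shape and exposed area.
2. Apply 5 µl of 1 mg/ml lipid evenly to a gel circle 22 mm in diameter. This modest load works with the release in step 5.
3. Vacuum dry for a minimum of two hours to clear solvent, then hydrate with 1 ml of buffer for roughly an hour.
4. Do not tap. With 150 mM NaCl present, DOPC develops as crowded hemispheres bound to the gel. Tapping therefore yields dense aggregates, although it gives singles in low-salt Tris.
5. **Release the vesicles by gently pipetting 200 µl of buffer in and out just above the gel.** This is the step that supplies the free spheres the calculation requires.
6. Do not sonicate. Mere seconds increase defects, including internal tubules, which hold membrane that a radius does not account for.
7. Use a cut tip to load a beta-casein-coated chamber without undue shear, apply the osmotic step, and fit only solitary vesicles without visible defects.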